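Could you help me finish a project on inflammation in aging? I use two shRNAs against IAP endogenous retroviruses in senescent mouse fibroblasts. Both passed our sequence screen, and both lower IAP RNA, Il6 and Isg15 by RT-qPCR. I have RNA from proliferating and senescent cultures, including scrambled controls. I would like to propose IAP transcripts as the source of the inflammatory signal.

Naming IAP as the source now could credit it with the work of several families. Less IAP RNA may mean less interferon and NF-κB activity, and hence less transcription from unrelated retroviral promoters. Both hairpins would set this off, however clean their sequences. This mechanism is hypothetical, and the limited evidence for cross-family decreases comes from human cells, so check your fibroblasts directly.

1. Select about five families by their expression in your cultures, regardless of resemblance to IAP. MusD, MERVL and endogenous MLV are candidates if detectable.
2. Cluster each family's aligned copies, and design primers to conserved stretches that cannot amplify IAP.
3. Assay them alongside IAP for each hairpin in both growth states. Include reactions without reverse transcriptase to reveal genomic DNA.
4. Normalize to reference genes and the matching scrambled control using 2^(−ΔΔCt). A family is spared only when its confidence interval rules out a meaningful loss.

Should others decline, propose that inflammation eased with a broader loss of retroviral expression following IAP targeting. Should they hold, report specificity within that panel.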